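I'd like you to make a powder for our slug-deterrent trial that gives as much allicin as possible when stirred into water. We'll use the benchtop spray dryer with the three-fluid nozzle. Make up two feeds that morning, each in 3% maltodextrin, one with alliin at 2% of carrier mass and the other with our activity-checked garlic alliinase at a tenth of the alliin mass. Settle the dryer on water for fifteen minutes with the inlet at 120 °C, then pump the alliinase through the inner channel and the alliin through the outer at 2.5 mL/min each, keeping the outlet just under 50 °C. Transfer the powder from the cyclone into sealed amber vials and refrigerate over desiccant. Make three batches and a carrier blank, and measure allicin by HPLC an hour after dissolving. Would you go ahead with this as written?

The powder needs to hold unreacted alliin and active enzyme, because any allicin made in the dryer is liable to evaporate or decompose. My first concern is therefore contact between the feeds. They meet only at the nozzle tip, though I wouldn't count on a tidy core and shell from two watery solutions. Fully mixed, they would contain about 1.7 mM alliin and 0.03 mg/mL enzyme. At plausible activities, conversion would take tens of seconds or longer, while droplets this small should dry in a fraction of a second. Shrinkage concentrates both reactants, however, and droplets dry from the outside in, so I should ask whether it matters where each one starts. A bulky protein moves slowly, whereas alliin diffuses readily. With alliinase in the centre, substrate could reach working enzyme in the last region to dry. With alliinase outside, the enzyme should be caught early in the crust.

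This only suggests a mechanism, and my rate estimate would not predict a large loss. The size is something that had to be measured, and the data so far are sparse: at equal flows, the enzyme-inside arrangement tends to yield over 20% less allicin. Alliinase also turns out to need little shelter in maltodextrin under mild drying.

I would therefore change the plan and pump alliin through the inner channel and alliinase through the outer, leaving the recipe, temperatures and storage alone. Before making all three batches, I'd dry a small portion each way and compare allicin per gram an hour after dissolving, to confirm the advantage on our dryer.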